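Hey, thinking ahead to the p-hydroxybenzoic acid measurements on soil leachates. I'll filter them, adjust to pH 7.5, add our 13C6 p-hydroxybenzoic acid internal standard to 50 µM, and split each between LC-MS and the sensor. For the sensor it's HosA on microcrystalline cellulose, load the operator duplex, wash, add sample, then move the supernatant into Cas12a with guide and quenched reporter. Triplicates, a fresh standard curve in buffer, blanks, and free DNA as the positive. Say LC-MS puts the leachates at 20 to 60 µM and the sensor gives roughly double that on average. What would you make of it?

Let's follow what is in the tube when we split it. We have the native p-hydroxybenzoic acid plus 50 µM of the 13C6 standard. LC-MS separates them by mass and reports only the native compound. HosA binds them essentially identically, so the sensor reports their sum against a buffer curve that lacks the spike.

Now we put in the numbers. A 20 µM leachate contains 70 µM in total, a 40 µM one contains 90, and a 60 µM one contains 110. Those are ratios of 3.5, 2.25 and about 1.8, so roughly double on average is close to what an accurate sensor should give.

We might also suspect related soil phenolics, such as protocatechuic or vanillic acid, of releasing DNA. That is possible, but to explain the gap they would need to contribute the equivalent of tens of micromolar target, and the spike already accounts for all of it. Similarly, leachate salts could loosen the operator, while humic material could inhibit Cas12a or quench fluorescence. We have no unexplained excess that calls for these effects, although modest or offsetting ones remain possible.

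So I would read the doubling as the sensor detecting our internal standard. If we plot sensor values against LC-MS values, we should see a slope near one and an intercept near 50 µM, whereas a true twofold bias would give a slope near two through the origin. The fix is to split the filtered, pH-adjusted leachate first and spike only the LC-MS portion. For samples already spiked, we can subtract 50 µM after converting fluorescence to concentration, provided the readings lie within the curve, though we lose precision at the low end. Running a few unspiked leachates and a buffer blank containing only the standard will confirm it, and only a remaining discrepancy would justify pursuing cross-reactivity.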